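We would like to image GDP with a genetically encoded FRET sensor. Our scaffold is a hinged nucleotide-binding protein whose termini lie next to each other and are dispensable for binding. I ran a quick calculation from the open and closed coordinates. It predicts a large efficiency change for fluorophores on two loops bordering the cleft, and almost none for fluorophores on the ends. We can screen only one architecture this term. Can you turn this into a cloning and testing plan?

That quick calculation could wrongly eliminate your best option. A distance-only prediction holds orientation constant, although R0^6 in E = 1/[1 + (r/R0)^6] is proportional to the orientation factor κ². Fluorophores on neighbouring ends may rotate and respond at constant separation r. It also assumes that the scaffold still folds and closes with two proteins inserted, which even successful dye labelling would not establish.

I would build terminal fusions around the intact scaffold and screen every native and circularly permuted donor against every such acceptor. This can give more hits than loop insertion, although the evidence is narrow and the mechanism unproven. Reserve exposed loops away from the pocket for a second attempt.

Compare full spectra at low and high GDP, accepting reproducible, opposed peak changes in either direction. Test three, five and seven residues in each linker, then verify a reversible donor lifetime shift. Finally, titrate GDP, GTP and mixtures, and recalibrate where you will image. Fusion can change selectivity, so abundant cellular GTP could mask the GDP response.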